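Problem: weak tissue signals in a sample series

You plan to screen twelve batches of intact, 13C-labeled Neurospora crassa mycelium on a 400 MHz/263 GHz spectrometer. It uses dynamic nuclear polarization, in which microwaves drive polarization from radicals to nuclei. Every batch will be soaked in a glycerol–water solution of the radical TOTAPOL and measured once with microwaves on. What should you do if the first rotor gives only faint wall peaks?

Measure that rotor's actual enhancement before preparing the others. Run the same carbon cross-polarization experiment with microwaves on and off, and calculate on/off for the wall sugars at 99–105 ppm, away from glycerol. A single spectrum cannot distinguish a small amount of tissue from a failed enhancement.

If the ratio is good, keep the soak and review loading and scan count. If it is poor, try grinding a matched portion in radical solution for 10–15 minutes, then remeasure. With the radical AMUPol at 600 MHz, grinding takes previously frozen, dialyzed Aspergillus fumigatus mycelium from no gain to about thirtyfold, while extra mixing achieves nothing. How far this extends to your fungus and radical is an open question.

If grinding fails, check the stock and microwaves with a standard and fix any fault. If both work, assess radical survival by electron paramagnetic resonance. Try longer grinding if the radical persists, or washing and cold grinding a new portion if it is being lost.

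Prepare all twelve batches by the least harsh treatment that delivers sufficient gain.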